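In pulsed EPR of long-lived triplets, moving from a protonated to a deuterated glass may lengthen the triplet lifetime, even when the chromophore has no hydrogens. The triplet of the fullerene Y3N@C80 appears to last about a third longer in deuterated toluene at 20 K, though differences in residual oxygen or freezing history could also account for the gap. Keeping your old laser repetition rate could then leave more triplets alive at the next flash and distort the signal. If flashes were three lifetimes apart, a one-third increase would double that carry-over from about 5% to about 10%.

One possible explanation is that solvent C–H vibrations accept the triplet's energy more readily than C–D vibrations. Whatever the cause, decay rates add, so a change of about 1 s⁻¹ matters when the total is only a few per second.

You can keep your usual settings if flashes are already about ten lifetimes apart, which leaves room for the lifetime to double. Judge this from the lifetime in the protonated form of the same solvent at the same temperature. Your settings also hold if you measure line positions and couplings under continuous illumination. In yttrium and scandium nitride C80 fullerenes, temperature and cluster composition matter far more than a one-third change: warming to room temperature cuts lifetimes to microseconds, and replacing all the yttrium with scandium shortens the low-temperature lifetime more than tenfold.

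A solvent isotope effect isn't established for the scandium compounds or for other hosts and temperatures, so remeasure by default whenever your flashes are less than about ten lifetimes apart. Report the matrix and its isotopic composition with the result. If you want to credit a change to deuteration, compare at least two identically degassed and frozen samples per solvent, and require a gap clearly larger than the scatter between duplicates.

One way to measure the lifetime τ is to record echo intensity against delay after the flash, covering about five expected lifetimes. In these fullerenes in cold deuterated toluene, spin–lattice relaxation is much faster than triplet decay, so the two can be fitted separately, with the slow component giving τ.

Do this on the deuterated sample you will actually use, halving the repetition rate until neither the fitted lifetime nor the signal per shot changes. Then space your flashes at least five of those measured lifetimes apart, f ≤ 1/(5τ), which keeps carry-over below 1%.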